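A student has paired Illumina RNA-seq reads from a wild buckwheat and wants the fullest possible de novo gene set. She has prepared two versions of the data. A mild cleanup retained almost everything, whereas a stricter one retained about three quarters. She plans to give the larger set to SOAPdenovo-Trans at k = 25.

What would her quick assembly get wrong? It could make many expressed genes appear absent, because mild trimming can roughly halve BUSCO recovery under those settings.

How should she prepare the reads? She should use Rcorrector, then Trimmomatic adapter clipping with SLIDINGWINDOW:4:15 and MINLEN:30, accepting the smaller set.

Would another assembler change the answer? Yes, Trinity and Trans-ABySS usually benefit slightly from mild trimming. However, strictly filtered reads can bring SOAPdenovo-Trans level with Trinity or ahead at k = 21 or with multiple k-mers, so she should compare their BUSCO scores herself.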